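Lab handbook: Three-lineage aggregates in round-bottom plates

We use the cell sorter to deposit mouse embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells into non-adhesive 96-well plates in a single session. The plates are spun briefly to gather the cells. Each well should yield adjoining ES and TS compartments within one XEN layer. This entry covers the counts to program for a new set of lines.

1. Compare doublet contact angles after one hour. Wider angles for XEN–ES than for ES–TS suggest that XEN will win the competition for the ES surface.

2. If so, program six ES, fifteen TS and only five XEN. Do not add spare XEN to cover sorting losses. With adhesion unchanged, about ten can wrap the ES cluster before TS gains a hold.

3. Include rows with three, seven and ten XEN, leaving the other counts alone. Evidence for the cutoff is thin and other labs report mixed outcomes, so verify it in these plates.

4. Stain one plate for all three lineages on day 1, when positions are largely settled. A partial XEN cap on ES is normal. A complete shell suggests too much XEN.

5. Stain a duplicate on day 3. Adopt the count that best preserves direct ES–TS contact with XEN around both, since an unbroken shell can also form around ES alone.

6. Repeat whenever ES number or cell size changes, because the surface available for attachment changes too.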